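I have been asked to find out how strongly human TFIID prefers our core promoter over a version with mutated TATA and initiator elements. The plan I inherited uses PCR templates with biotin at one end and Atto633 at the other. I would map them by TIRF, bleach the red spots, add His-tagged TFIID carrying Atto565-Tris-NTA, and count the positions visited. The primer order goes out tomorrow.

Every position I score would hold Atto633, which has been reported to attract Atto565-Tris-NTA. Those visits would make my templates look more alike, and subtracting background from empty surface would miss them. Bleaching leaves the dye's remnants attached, so I want it physically gone.

That changes the order. I will put an NdeI site about six bases from the labeled primer's 5′ end, checking that each template cuts only once and keeps the whole footprint and flanks tethered.

I will load and map the templates sequentially in one field with fiducial beads, using little light. Then I will digest with the lasers off and the stage still, for as long as spot loss takes to plateau in a pilot with a no-enzyme control. After washing, reimaging and correcting drift, I will discard positions that still glow. Only then do I start recording and add TFIID.

The report is qualitative, and sticking after bleaching is untested. I will therefore compare cut and uncut mutant DNA with labeled TFIID and with free label. If cutting changes nothing, I can drop the digest.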